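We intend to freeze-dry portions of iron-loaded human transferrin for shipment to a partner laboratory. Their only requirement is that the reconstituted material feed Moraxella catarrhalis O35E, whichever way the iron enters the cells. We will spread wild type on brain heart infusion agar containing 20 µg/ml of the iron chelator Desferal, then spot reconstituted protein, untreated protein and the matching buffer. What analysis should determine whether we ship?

The outcome will be visible growth at the reconstituted spot after overnight incubation at 37°C with 5% CO2. A plate will count as valid if the background is clear, the buffer spot is empty and the untreated protein supports growth. Those controls show that the agar cannot feed the cells alone, that the buffer does not feed them, and that the inoculum is viable.

A clear background is insufficient when growth is to be credited to a particular receptor. On these plates, O35E lacking the transferrin receptor TbpA grows on human transferrin just as wild type does, so a receptor study needs enough chelator to stop that mutant.

Our partner's requirement, however, covers iron delivered by any route. Growth counts equally whether the cells take iron directly from transferrin or collect iron that has come loose. A receptor mutant or a chelator series could not change the shipping decision.

We will keep 20 µg/ml, report the result as "supports growth", and ship if the reconstituted spot grows on a valid plate.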